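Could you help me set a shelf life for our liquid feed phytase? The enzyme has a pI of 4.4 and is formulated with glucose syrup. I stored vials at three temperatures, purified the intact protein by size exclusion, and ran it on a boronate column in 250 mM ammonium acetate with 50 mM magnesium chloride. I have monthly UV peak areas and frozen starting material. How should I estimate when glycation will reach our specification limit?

Normally you would fit bound percentage against time, but that much salt can make unglycated acidic protein stick, distorting your shelf life. Remeasure first. Load in 100 mM ammonium acetate, pH 8.6, without magnesium, and add 400 mM sorbitol for complete elution. Using frozen and aged vials, lower the salt until the frozen material binds as little as repeatability permits. Then fit bound/(bound + flow-through), reporting the starting value too. These settings come from one enzyme, so confirm by intact mass spectrometry that little glycated phytase escapes and little unglycated phytase binds.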